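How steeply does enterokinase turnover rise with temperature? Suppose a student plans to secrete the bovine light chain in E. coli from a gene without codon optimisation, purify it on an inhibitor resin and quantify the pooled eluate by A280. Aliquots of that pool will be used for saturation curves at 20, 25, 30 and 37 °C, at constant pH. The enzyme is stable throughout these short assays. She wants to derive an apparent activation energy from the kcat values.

Begin with what is measured. A saturation curve supplies Vmax, and dividing by the total protein concentration P gives the apparent kcat. If a fraction f of the protein is active, then

apparent kcat = Vmax/P = f × kcat.

For two measurements, it follows that

apparent kcat₂/apparent kcat₁ = (f₂/f₁) × (kcat₂/kcat₁).

Caution is needed when the measurements come from different preparations. For this enzyme, different codons or expression temperatures can give severalfold different apparent kcat values despite affinity purification. A change in f is one possible reason, and batch variation magnified by fitting is another. Comparisons of variants therefore require matched production and independent preparations.

Here, every aliquot comes from one pool, and 30 and 37 °C are assay temperatures. No difference in production separates the points. Because the enzyme is also stable during measurement, f₂ equals f₁ and cancels.

Substituting the Arrhenius relation, kcat = A exp(−Ea/RT), gives

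ln(apparent kcat) = ln(fA) − Ea/(RT).

The unknown fraction affects only the intercept, as does any constant error in the A280 concentration. The slope gives the activation energy, so the ordinary procedure applies.

1. Equilibrate the reaction mixtures at each temperature, and start them with equal amounts of the pooled enzyme.

2. Measure replicate initial rates at substrate concentrations well below and above Km, subtracting blanks and calibrating the product signal at each temperature.

3. Fit v = Vmax[S]/(Km + [S]) separately at each temperature, since Km may change too.

4. Divide each Vmax by P, and plot the natural logarithm of the result against 1/T, with T in kelvin.

5. Check that the plot is straight, and calculate Ea = −R × slope, with R = 8.314 J mol⁻¹ K⁻¹.

This slope requires no new constructs or active-site titration. She should proceed as planned and report the apparent activation energy with its fitting uncertainty.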